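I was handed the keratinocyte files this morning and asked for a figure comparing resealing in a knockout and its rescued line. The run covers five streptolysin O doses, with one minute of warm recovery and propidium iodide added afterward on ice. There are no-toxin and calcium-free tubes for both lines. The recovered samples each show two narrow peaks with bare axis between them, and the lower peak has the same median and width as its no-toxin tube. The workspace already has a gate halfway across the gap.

Can I use that gate? I would distrust it if some cells had closed only partway and let in a little dye. They would drag the lower peak upward or smear into the gap, and I would be calling them repaired. In that case I would bring the gate down to the top of the unwounded population.

But the lower peak has neither moved nor broadened, and there is nothing in the gap. These cells either shut the dye out or filled with it. I also have a one-minute recovery and a full titration, so I am not relying on an easy condition where stragglers could catch up. The existing gate stays.

I will export the percentage bright for each tube, subtract the matching no-toxin percentage, divide by 100 minus that background, and multiply by 100. Then I will draw both dose curves with the replicates visible. Before attributing any separation to repair, I will make sure the calcium-free tubes show comparable wounding.

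Labs have not all had the same experience with this readout, so I will ask for images of adherent cells as a routine check.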